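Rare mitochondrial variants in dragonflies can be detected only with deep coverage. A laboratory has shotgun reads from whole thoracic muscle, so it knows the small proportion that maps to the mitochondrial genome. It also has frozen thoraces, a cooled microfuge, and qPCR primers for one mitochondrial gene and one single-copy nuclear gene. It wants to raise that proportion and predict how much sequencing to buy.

The standard approach removes nuclei at 1,000 × g and takes the next pellet as mitochondria, but substantial nuclear DNA can outlast that first spin. The consequence follows from how reads are sampled.

1. Let the homogenate contain mitochondrial DNA of mass M and other DNA, mostly nuclear, of mass N. Reads sample DNA roughly by mass, so the baseline mitochondrial share is p = M/(M + N).

2. A pellet recovers a fraction a of M and b of N. Its share is aM/(aM + bN). Writing E = a/b turns this into Ep/(1 − p + Ep).

3. A pellet therefore helps only if a exceeds b. In moth thorax, leftover nuclear material sediments at 6,000 × g at least as readily as mitochondria do. E for that pellet is about one or less, with the extent of any depletion uncertain.

4. The liquid above it, however, has lost most of its nuclear DNA and still holds mitochondria. This gives the procedure. Homogenize in cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and reserve a sample. Spin at 1,000, 6,000 and 13,000 × g, each for 10 minutes at 4 °C, **carrying the supernatant forward each time**. The last pellet is the product.

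5. To measure E, note that ideal PCR doubles its target every cycle. The mitochondrial-to-nuclear ratio is thus proportional to 2^ΔCt, where ΔCt = Ct(nuclear) − Ct(mitochondrial). Hence E = 2^(ΔCt of pellet − ΔCt of homogenate).

6. Recoveries depend on the tissue, and moth settings may not suit dragonflies. Too gentle a middle spin leaves nuclear DNA suspended, while too hard a spin removes mitochondria as well. Test 2,000, 4,000, 6,000 and 8,000 × g, assay the middle and last pellets, and take the largest final E compatible with library input.

7. Substitute E into step 2, then verify with a small sequencing run. The prediction may be optimistic, and most reads may still be non-mitochondrial.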